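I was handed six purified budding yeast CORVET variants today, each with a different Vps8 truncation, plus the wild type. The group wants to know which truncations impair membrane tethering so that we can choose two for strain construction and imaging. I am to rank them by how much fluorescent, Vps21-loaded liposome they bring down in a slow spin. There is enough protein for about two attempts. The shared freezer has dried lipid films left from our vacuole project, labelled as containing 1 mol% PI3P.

My ranking depends on wild type giving a strong signal, and on those films it probably won't. CORVET needs roughly ten times that much PI3P. With everything near background, I couldn't distinguish a harmless truncation from a damaging one.

Could I just put extra PI3P into dilinoleoyl PC/PE? No, that background is inadequate too, as is the palmitoyl-oleoyl vacuole mix. I need the complete recipe, with PC giving up the room.

I'll make fresh films containing, in mol%, long-chain PI3P 10, soy PI 18, ergosterol 8, diacylglycerol 1 and fluorescent PE 1, plus dilinoleoyl PC 37.6, PE 18, PS 4.4 and PA 2.

The support for that level is narrow, so I'll try wild type first, using 100 nM complex and 0.17 mM lipid as 100 nm vesicles, with one Vps21 per 1,000 lipids. My score will be 1 − (supernatant fluorescence / pre-spin fluorescence). Only when it clearly exceeds the buffer-only and Rab-free values will I thaw the variants and compare them on that same batch.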